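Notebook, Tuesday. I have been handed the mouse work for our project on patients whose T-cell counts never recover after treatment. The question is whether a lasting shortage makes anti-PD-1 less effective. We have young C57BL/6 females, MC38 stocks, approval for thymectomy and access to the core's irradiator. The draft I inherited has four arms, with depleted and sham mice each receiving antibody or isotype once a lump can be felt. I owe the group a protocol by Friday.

These growth curves arise from a contest between the tumor and whatever T cells the mouse can recruit. Depleted mice retain functional cells, apparently enough for a tiny MC38 tumor. The draft could therefore show equal benefit despite a real deficit, and matching volumes would not help.

I will prepare hosts with 200 µg intraperitoneal anti-Thy1.2, thymectomize a week later, wait six weeks and confirm T-cell counts below 20% of normal. Surgery alone gives milder lymphopenia, for which B16F10 would be more informative.

My biggest decision is the treatment setting. Laboratories disagree about whether larger MC38 tumors respond, so I must pilot anti-PD-1 alone against isotype at several sizes, including 100–200 mm³. Both hosts go in. If one size separates them, I will use it.

Otherwise I will try chemoradiotherapy, which probably releases antigen and makes T-cell expansion in the nodes limiting:

1. I inject 100,000 cells subcutaneously into the thigh, so the body can be shielded.
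2. At 100–150 mm³ (length × width²/2), I randomize within each host. That is day 0, when all four arms get 12 Gy locally and 4 mg/kg intraperitoneal cisplatin.
3. I give anti-PD-1 or isotype, 10 mg/kg intraperitoneally, on days 2, 5 and 8.
4. I measure three times weekly until the humane endpoint, then test host × treatment × time on log volume in a mixed model.
5. In separate mice on days 6, 9 and 12, I count PD-1-positive and PD-1-negative tumor CD8 cells, since bystanders can preserve the total. In draining nodes I need absolute CD44-positive, PD-1-positive CD8 counts, since percentages can hold while numbers fall.

The evidence is thin, so this regimen needs its own pilot. Shams should show temporary slowing, with clear added benefit from antibody. Without that benefit, I cannot compare hosts. If both respond equally, I will try a harder setting and report them all. My conclusions would cover blockade after chemoradiotherapy, in a model that only partly resembles immune aging.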